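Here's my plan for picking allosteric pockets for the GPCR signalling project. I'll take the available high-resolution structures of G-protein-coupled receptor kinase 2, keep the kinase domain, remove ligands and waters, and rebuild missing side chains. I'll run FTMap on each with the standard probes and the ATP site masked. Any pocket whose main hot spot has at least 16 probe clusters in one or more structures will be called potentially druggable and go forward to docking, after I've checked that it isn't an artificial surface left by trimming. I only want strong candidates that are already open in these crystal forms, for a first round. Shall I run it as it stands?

The first thing I want to know is whether the threshold means the same thing here as in ordinary FTMap use. Sixteen clusters is the conventional mark of a strong hot spot with the standard probe set, which is the set being used. Masking the ATP site can send more probes to secondary sites, so a borderline count may look somewhat better than it would unmasked. Still, masking is a sensible way to search for allosteric sites, every structure gets the same treatment, and the label is only potentially druggable.

Trimming is the more specific worry for GRK2, because its kinase domain packs against the regulator of G protein signalling homology domain. Removing that neighbour exposes surfaces that could attract probes while being buried in the intact protein. The planned check for artificial surfaces addresses exactly this. Pockets formed between domains will be missed, but that follows from choosing a kinase-domain search.

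The structures also differ in bound inhibitors, partners and crystal packing, and accepting a hit in any one of them favours occasional conformations. That would trouble me if the aim were to estimate how often a pocket is open. For nominating candidates, one well-resolved open conformation is useful evidence, and demanding agreement across all structures would discard real sites. Rebuilt side chains add some local uncertainty, but high-resolution starting models limit it, and FTMap tolerates small coordinate differences reasonably well.

Finally, rigid mapping can miss cryptic pockets, but those are explicitly outside this round. Nor will a hot spot prove that binding changes kinase activity, which is a matter for later experiments.

I see nothing likely to defeat the stated purpose, and I am fairly confident that this is a sound first pass. Yes, run it as it stands.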